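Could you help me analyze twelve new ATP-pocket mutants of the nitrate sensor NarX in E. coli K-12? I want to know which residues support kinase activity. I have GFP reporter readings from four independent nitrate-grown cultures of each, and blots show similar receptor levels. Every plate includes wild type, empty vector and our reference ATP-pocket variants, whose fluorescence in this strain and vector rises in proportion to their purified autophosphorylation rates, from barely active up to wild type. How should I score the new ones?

Score them straight from the fluorescence, relative to wild type on the same plate. Divide each reading by culture density, then calculate relative activity as (mutant − empty vector) / (wild type − empty vector). Average the four cultures and attach a confidence interval.

Reporter scores mislead when a weakened kinase can still drive the full response, so that impaired mutants look normal. Where that is possible, you have to purify them and measure autophosphorylation. Your reference variants show that this reporter follows kinase activity all the way up to wild type, in the strain and vector you are using. A substantial loss would therefore appear as dimmer cells, and you do not need to purify the new panel.

Set a cutoff beyond the spread of your wild-type cultures, for example half of wild type. Since receptor levels are similar, call residues important when their mutants fall clearly below it, and unimportant under these conditions when they lie clearly above it. Leave any whose interval crosses the cutoff unresolved, and plot the reference variants beside your results.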